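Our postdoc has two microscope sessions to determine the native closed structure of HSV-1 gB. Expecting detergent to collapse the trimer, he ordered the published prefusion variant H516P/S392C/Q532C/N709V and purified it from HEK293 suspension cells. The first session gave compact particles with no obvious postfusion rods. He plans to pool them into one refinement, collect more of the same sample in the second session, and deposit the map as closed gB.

Borrowing stabilizing mutations and checking for the absence of rods is customary, but it shows only that the protein is not postfusion. The central helices are straight in both closed and postfusion gB, and they kink near residue 511 in the primed state between them. A helix-breaking proline such as H516P or N511P therefore favors the intermediate. His variant is primed despite its published label, and more images will not close it.

The second session should go to a new sample, prepared as follows.

1. Most importantly, return to wild type. Place residues 31–904 after a signal peptide and an N-terminal affinity tag, express in human suspension cells, and solubilize in DDM/CHS at pH 8. Expect around 80% closed trimers, with only about a tenth collapsing.

2. Trim nothing further. The membrane-proximal region restrains the fusion loops, while the tethering helix at about 90–105 ties adjacent protomers together. Losing that tether's contacts sends gB to postfusion.

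3. If a mixture is unacceptable, add S392C/A527C alone. These positions are neighbors when gB is closed and part as it opens, so the disulfide locks domain II against the central helix. Q532C is no substitute, because it lies where the loop travels during opening. The lock distorts the 392 loop, which makes wild type preferable for native detail.

4. Sort the compact particles by 3D subclassification and count every state. A sealed apex and straight, tight helices identify closed gB. A cracked top, kinked helix tips and poorly ordered tether density identify primed gB.

5. Compare any mutant structurally with wild type, ideally a virion-derived map. Prefusion-specific antibodies may recognize both states, and even a sensible-looking packing change such as H534F can abolish closure.

The expected proportions rest on limited work in detergent, and his own counts may overlook aggregated postfusion trimers.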